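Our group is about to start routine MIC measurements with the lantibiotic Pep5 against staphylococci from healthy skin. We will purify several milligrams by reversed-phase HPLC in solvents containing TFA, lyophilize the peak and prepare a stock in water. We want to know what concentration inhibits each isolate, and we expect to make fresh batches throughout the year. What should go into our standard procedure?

Pep5 is strongly cationic, so it will leave your column paired with trifluoroacetate, which ordinary drying does not remove. Epilancin 15X prepared your way looks much weaker than it does after repeated lyophilization from dilute HCl, probably because of that counterion. The same exchange is the best bet for Pep5, though the gain may differ.

Dissolve the dried peptide in 2 mM HCl, starting at 3 mL per mg. Freeze it in liquid nitrogen, lyophilize it overnight, and repeat for at least three rounds altogether. Make your stock in sterile water and measure its concentration afterward.

Since this would add four to five days to every batch for a year, check its value on the first one. Give half three rounds from HCl and half three rounds from water, then run replicate MICs side by side at measured, matched molar concentrations. Write the exchange into the procedure as your default, and retain it for all batches if it consistently improves potency more than twofold.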